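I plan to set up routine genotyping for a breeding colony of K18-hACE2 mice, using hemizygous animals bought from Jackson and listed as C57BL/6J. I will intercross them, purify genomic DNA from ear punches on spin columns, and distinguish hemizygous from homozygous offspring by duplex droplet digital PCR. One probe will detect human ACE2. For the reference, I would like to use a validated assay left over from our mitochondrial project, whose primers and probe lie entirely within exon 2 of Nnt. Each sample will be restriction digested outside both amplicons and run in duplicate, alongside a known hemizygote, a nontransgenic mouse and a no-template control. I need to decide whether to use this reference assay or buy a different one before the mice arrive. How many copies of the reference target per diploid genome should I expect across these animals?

Nnt gives me pause because C57BL/6J carries a deletion in that gene. But the deletion removes exons 7 to 11, and my primers and probe all sit within exon 2, which remains in the genome. Losing the functional protein has no bearing on an assay that counts genomic DNA.

Could the count still vary among my animals? The transgenic line began on a mixed C57BL/6 and SJL background before backcrossing, and my nontransgenic control could come from another substrain, so an intact Nnt allele is conceivable somewhere. That would matter for an amplicon inside the deletion. Here, intact and deleted alleles each contribute one exon 2, so I get the same count even if the stated background is imperfect.

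Homozygotes also carry two doses of any rearrangement at the transgene insertion site, which could distort a reference lying nearby. The array is on chromosome 2, though, and Nnt is on chromosome 13. Being autosomal, it is also equal in males and females. And although the assay came from our mitochondrial project, Nnt is a nuclear gene, so the mitochondrial content of an ear punch is irrelevant.

The human ACE2 signal will be larger than a simple one or two copies, because the transgene is a tandem array. My digest should separate the repeats so that they enter droplets independently, while leaving both amplicons whole. The known hemizygote then sets the ACE2 to Nnt ratio for one array. Homozygotes should give about twice that ratio, and nontransgenic mice should give Nnt alone. The controls I have already planned cover that interpretation.

I am confident in expecting two copies of the reference target per diploid genome in all these animals, whatever their sex or transgene status. I will use the Nnt exon 2 assay as planned, with no need to buy another.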